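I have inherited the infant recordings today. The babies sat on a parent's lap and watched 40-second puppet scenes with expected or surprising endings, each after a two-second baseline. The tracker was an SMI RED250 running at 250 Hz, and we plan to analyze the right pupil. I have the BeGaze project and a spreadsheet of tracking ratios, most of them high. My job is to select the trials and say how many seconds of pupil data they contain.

My first thought is to multiply each ratio by 40 seconds, but what does that ratio count? SMI takes nothing off for time labeled as blinking, and its detector apparently accepts blinks of any length. If a baby's hand hides an eye, the whole gap could become one blink. A trial could score 98% with more than a third of the right pupil trace absent. I can use the ratio to discard obvious failures, but raising the cutoff guarantees nothing.

So I need raw timestamps, diameters and event labels for both eyes. The essential count comes before any smoothing or interpolation: how many right-eye samples have a positive diameter and no blink label? That count divided by 250 gives measured seconds, and dividing again by 40 gives coverage. A good left eye cannot vouch for the right.

Next I will find each trial's longest blink. Real ones take a few hundred milliseconds, so dropping trials with one over 5,000 ms still tolerates a short eye rub. I must also look at coverage, since many smaller gaps could slip through.

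Baselines need a tougher rule, because a bad one spoils the entire corrected trial. I will ask for at least 200 valid samples out of 500 and no blink over 500 ms. Then I will cut 100 ms from either side of each blink, do the remaining cleaning, and count again to get usable seconds.

The evidence behind these thresholds is limited, and I don't know how large the error will be here. I will tune them to our blink and coverage distributions and plot coverage against the ratio. Wherever they disagree, I will draw both pupil traces with blink labels overlaid. Long or one-eyed gaps will point to lost tracking.

My report will give exclusions under each rule, plus median and minimum measured and usable seconds for retained trials. I should warn the team that we may lose a substantial share of the trials.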